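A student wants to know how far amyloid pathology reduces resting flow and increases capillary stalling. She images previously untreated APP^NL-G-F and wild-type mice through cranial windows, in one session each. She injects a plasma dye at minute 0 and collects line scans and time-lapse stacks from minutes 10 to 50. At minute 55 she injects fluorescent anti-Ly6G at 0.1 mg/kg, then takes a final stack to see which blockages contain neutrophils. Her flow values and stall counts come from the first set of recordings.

**1. The usual approach is to compare the genotypes directly. When is that flawed?**

It is flawed when anti-Ly6G is already circulating during the measurement. Even a labelling dose that leaves neutrophil numbers intact can raise flow in amyloid mice, probably because the cells grip the vessel wall less firmly. Wild-types have few stalls to release and gain little or nothing. Identical injections can therefore hide part of the deficit. Support for this low-dose effect is thin and results differ among labs, so anyone measuring after labelling should check it by following both genotypes across the injection, with vehicle or isotype controls.

**2. Does that concern apply to her flow values and stall counts?**

It does not. Those recordings ended at minute 50, and the mice first received antibody at minute 55. The injection cannot have changed data already collected, so the direct comparison is right. She needs neither a correction factor nor a calibration group. Only the final stack was exposed to antibody, and she uses it just to identify cells.

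**3. How should she carry out the analysis?**

First, with genotype concealed, she extracts flow from each line scan and averages comparable vessels within each mouse.

Second, she counts stalls in the early stacks as stationary shadows in the bright plasma, applying one duration threshold throughout. Dividing stalled segments by all segments examined gives each animal's stalled fraction.

Third, she compares both outcomes between genotypes, treating the mouse as the independent unit.

Fourth, she calculates the flow deficit as 1 − (mean model flow/mean wild-type flow) and obtains a confidence interval, for example by resampling mice within each genotype.

Finally, she reports that value as the model's untreated deficit, gives the stalled fractions beside it, and states the order of recordings and injections in her methods.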